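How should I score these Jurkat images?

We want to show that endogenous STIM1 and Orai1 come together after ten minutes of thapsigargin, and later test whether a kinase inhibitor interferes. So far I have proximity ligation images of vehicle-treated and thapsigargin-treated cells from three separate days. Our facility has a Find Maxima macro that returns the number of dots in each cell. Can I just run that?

First compare spot count, area and intensity in your vehicle and thapsigargin controls, and pick whichever separates them most reproducibly before testing the inhibitor. Store depletion clusters STIM1 and Orai1, which can enlarge dots without adding any. Find Maxima loses size information, so a flat result could hide increased association.

Use Analyze Particles with one threshold per experiment and no watershed. For each cell, record count, integrated intensity and mean spot area (total area divided by count). Whether counts rise varies between labs for untested reasons, so check in your Jurkat cells.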